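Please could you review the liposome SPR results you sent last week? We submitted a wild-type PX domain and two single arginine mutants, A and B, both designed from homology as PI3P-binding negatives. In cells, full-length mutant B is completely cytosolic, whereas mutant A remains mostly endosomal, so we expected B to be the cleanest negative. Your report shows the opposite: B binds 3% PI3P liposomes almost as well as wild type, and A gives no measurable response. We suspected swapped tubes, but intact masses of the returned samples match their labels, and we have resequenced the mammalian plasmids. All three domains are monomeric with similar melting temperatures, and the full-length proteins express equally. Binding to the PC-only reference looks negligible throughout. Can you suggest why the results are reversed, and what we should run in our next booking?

Both results are probably right, because a PX domain can bind a protein partner as well as lipid, and an arginine assigned to the pocket by homology may serve either. My best bet is that A is your true PI3P-binding negative, held on endosomes by a partner of the same domain, while B keeps lipid binding but has lost that partner. A could also be held by another domain or by pairing with endogenous protein, and oligomerisation could rescue binding too weak to detect in a monomer.

Alternatively, B may have a moderate affinity loss that our conditions concealed, since 3% PI3P and near-saturating protein can make a weakened mutant look normal. A third possibility is that B has lost specificity but still binds anionic membranes, which a PC-only reference cannot reveal.

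For the next booking, I would compare 0, 0.5 and 3% PI3P in a constant background of 20% PS, with PC making up the balance, and retain the PC-only reference. Run all three domains in a twofold series from about 20 nM to 10 µM, in detergent-free HEPES buffer at pH 7.4 with 150 mM NaCl. Match liposome loading and repeat wild type at the end to check surface stability. About 0.5 mg of each domain, freshly exchanged into running buffer, should suffice.

Compare equilibrium binding curves rather than single responses. If B falls behind at low protein or PI3P levels, reduced affinity may contribute. If it binds equally without PI3P, the signal reflects general charge attraction. If it matches wild type throughout, that supports a lost partner.

Before then, compare all three variants by co-immunoprecipitation with candidate endosomal partners, using both full-length proteins and isolated domains. Include any co-expressed endosomal marker, which could itself be the recruiter. Look for a partner that associates with wild type and A but not B, then check whether depleting it releases A.

Also treat cells expressing wild type or A with 1 µM VPS34-IN1 for an hour, using a 2xFYVE reporter to confirm PI3P depletion. Measure endosomal intensity, since scoring by eye misses partial losses. If A stays, it has a PI3P-independent anchor. If it leaves, it relies on residual binding or a PI3P-dependent partner, and I would next test it in cells lacking the endogenous protein.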